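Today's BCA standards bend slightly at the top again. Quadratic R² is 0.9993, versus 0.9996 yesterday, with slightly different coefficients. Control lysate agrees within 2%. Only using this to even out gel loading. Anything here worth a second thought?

No, that all sounds normal, so go ahead and load your gels. BCA curves usually flatten a little at the top, and a quadratic is a standard way to fit them. The difference between 0.9993 and 0.9996 is meaningless here, and the coefficients shift because colour development depends on incubation time and temperature. Your control lysate is the best evidence, and 2% agreement is far tighter than gel loading needs.

Use today's curve for today's samples, and dilute and repeat any that read above the top standard, since a quadratic extrapolates poorly. For easy loading, bring all the lysates to the same concentration with lysis buffer before adding sample buffer, so that every lane gets the same volume.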